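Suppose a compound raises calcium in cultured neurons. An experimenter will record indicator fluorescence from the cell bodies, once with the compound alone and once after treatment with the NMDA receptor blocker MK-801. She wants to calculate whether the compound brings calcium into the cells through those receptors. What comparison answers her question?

Start with what is measured. Fluorescence follows free calcium within the outlined soma, whereas her question concerns entry into the whole cell. Equal somatic signals need not imply equal entry, and in cerebellar granule cultures substantial NMDA receptor influx can accompany a rise that MK-801 leaves unchanged. A reduced signal therefore shows involvement, but an unchanged one calls for a measure of entry.

Ten minutes of ⁴⁵Ca uptake supplies that measure. Counts in each well consist of basal uptake, B, plus any uptake evoked by the compound, E. Using primes for their values under MK-801, four conditions follow:

- Vehicle gives B.
- Compound gives B + E.
- MK-801 gives B′.
- Compound with MK-801 gives B′ + E′.

Comparing just the two compound conditions yields (B − B′) + (E − E′). The first term can be large, since B′ is about half of B in granule cells. Removing it gives:

E − E′ = (compound − vehicle) − (compound with MK-801 − MK-801 alone).

She should image several concentrations, calculate this quantity wherever imaging is negative, and report a value reliably above zero as NMDA receptor-dependent influx.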